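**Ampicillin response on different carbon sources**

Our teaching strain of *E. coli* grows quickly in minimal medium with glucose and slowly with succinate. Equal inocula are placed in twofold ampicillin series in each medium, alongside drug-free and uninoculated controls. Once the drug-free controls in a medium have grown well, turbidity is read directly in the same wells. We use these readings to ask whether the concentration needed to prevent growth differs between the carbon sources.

Growth is scored in the original wells. Liquid survivor counts are needed when transfer to rich agar kills β-lactam-damaged cells unequally between conditions, but nothing is transferred here, so read the assay normally.

1. Check that uninoculated wells are clear, to exclude contaminated medium.
2. Record the lowest concentration without growth, because this defines the minimum inhibitory concentration.
3. Compare media across independent cultures, since a single twofold step is ordinary variation.
4. Report the result as growth inhibition, because clear wells may still hold living cells.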